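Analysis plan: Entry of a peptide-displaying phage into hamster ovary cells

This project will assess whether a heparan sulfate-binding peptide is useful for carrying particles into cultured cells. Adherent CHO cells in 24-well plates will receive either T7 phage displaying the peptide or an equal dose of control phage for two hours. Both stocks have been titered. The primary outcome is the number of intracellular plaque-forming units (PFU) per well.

The conventional first choice would be an acid rinse or protease digestion before lysis. However, acid may damage cells while leaving phage attached, and capsids can resist digestion. Any residue would make a sticky peptide appear to promote entry. We will therefore release external phage with excess soluble receptor.

This approach rests on one polysialic acid-binding phage in one neuroblastoma line, using 1 mg/mL polysialic acid. Our system needs its own competitor, so we will pilot soluble heparan sulfate, treating that concentration only as a starting guess. Cells loaded at 4 °C must strip to background, fluorescent phage must remain in vesicles while leaving the surface, and both phages must survive an hour in lysis buffer.

Samples will be processed as follows.

1. Monolayers will receive two medium washes, followed by three five-minute incubations in fresh competitor-containing medium at 37 °C under 5% CO₂.
2. After five PBS washes, wells for imaging will be fixed with 4% paraformaldehyde.
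3. Other wells will be briefly trypsinized, and the cells spun for four minutes at 400 × g and washed twice in PBS.
4. Pellets will be taken up in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. They will stand for an hour at room temperature, with a ten-second vortex at each end.
5. Every run will include matched cells for each phage that undergo everything except lysis.
6. Both samples will be titered, and the outcome calculated as lysed PFU − unlysed PFU.

We will accept a result only if the unlysed titer is a minor fraction of the lysed one. Failing that, we will raise the competitor concentration or add incubations. Should binding prove irreversible, we will evaluate acid or protease, checking both removal and cell condition. Reported values will represent phage still infectious at harvest, including any that entered during the fifteen minutes of competition.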